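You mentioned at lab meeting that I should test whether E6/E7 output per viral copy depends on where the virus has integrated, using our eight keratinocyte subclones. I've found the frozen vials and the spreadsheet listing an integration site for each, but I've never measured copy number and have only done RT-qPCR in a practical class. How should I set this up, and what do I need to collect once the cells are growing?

Measure E6/E7 RNA and viral DNA from the same harvest, then divide expression by copy number for each clone. First confirm the HPV type, the culture conditions and that the clones are recorded as episome-free, since episomes would confound the comparison. So would an unlisted virus-only tandem array, whose two host junctions are easily missed.

Thaw them, test for mycoplasma and freeze backups. Grow three independent cultures per clone at similar passage, harvesting at 70% confluence because differentiation alters viral transcription. Remove any feeders, then split each harvest into DNA, RNA and spare pellets of about a million cells each, plus cells in agarose plugs for fiber-FISH. Record passage, confluence and time since feeding.

For copy number, use ddPCR for E6 or E7 against RPP30, digesting with an enzyme that cuts the virus outside your amplicons to separate tandem copies. Check a second reference gene in case of aneuploidy. Standard-curve qPCR also works.

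For multicopy clones, get help dividing copies among arrangements by Southern blot and fiber-FISH with viral and flanking probes. Cutting the virus once gives genome-length bands from virus-only repeats or episomes, and junction bands from virus-host repeats. A noncutting enzyme distinguishes episomes.

For expression, reverse transcribe 500 ng of DNase-treated RNA and run triplicate wells for E7, which captures both spliced and unspliced E6/E7 transcripts. Normalize to two stable genes, such as TBP and YWHAZ. Check for 90 to 110% primer efficiency and include no-template and no-RT controls, since viral DNA also amplifies. Practise on two clones first.

Compare log expression per copy by one-way ANOVA, with cultures as replicates. Plot against copy number too, because large arrays often contain silent copies. Before attributing differences to a site, use its own copy count and check that its virus-host fusion transcripts account for most E6/E7 RNA.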